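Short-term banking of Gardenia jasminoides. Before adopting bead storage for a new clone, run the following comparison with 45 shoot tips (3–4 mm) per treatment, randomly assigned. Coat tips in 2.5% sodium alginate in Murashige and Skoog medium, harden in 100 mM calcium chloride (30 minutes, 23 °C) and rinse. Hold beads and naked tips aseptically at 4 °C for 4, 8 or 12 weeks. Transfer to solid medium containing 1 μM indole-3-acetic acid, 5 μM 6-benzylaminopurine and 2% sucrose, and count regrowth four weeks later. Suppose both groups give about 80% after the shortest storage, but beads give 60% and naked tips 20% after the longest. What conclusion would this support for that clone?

The obvious reading is that encapsulation preserves regrowth during cold storage, with 27 of 45 tips recovering at 12 weeks against 9 of 45 naked tips, a gap well beyond sampling noise. Injury from the calcium bath or trapping by the coat could distort this if either substantially reduced emergence. However, both groups reach about 80% at four weeks, so any such penalty is small. It would also count against the beads, and so cannot explain their later advantage. The conclusion holds: for this clone, beads slow the loss of regrowth at 4 °C and are the better option for 12-week banking, with about 60% recovery expected.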